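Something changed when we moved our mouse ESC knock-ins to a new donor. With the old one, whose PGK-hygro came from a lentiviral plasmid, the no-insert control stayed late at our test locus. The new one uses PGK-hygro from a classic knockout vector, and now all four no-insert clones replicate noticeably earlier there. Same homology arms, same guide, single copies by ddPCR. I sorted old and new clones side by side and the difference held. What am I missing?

My bet is that the two PGKs are different promoters. Lentiviral plasmids usually carry human PGK, whereas classic knockout vectors usually carry mouse Pgk1, and maps label both simply as PGK. In mouse ESCs, mouse PGK driving a short marker can advance a late locus without any insert, probably because it transcribes the cassette more strongly. Human PGK gives drug resistance but usually leaves timing alone, which fits your old clones.

The next candidate is where the transcript goes. Lentiviral cassettes normally rely on the LTR for polyadenylation, while knockout cassettes bring their own signal, so your donors may differ in termination. A flipped cassette would also send any readthrough into the other flank. Less likely, an enhancer or another extra element came along with the new fragment. Four concordant single-copy clones and a side-by-side sort make clonal or sorting artifacts unlikely.

The quickest check is whole-plasmid sequencing of both donors. BLAST each promoter against mouse and human, then compare orientation, polyadenylation signal and everything else between the arms. Meanwhile, run RT-qPCR for hygro and strand-specific assays on both flanks in old and new clones, with no-RT controls. More hygro RNA would fit a stronger promoter, while disproportionate flanking RNA suggests readthrough. Grow both sets under the same drug conditions for a week or two beforehand, because continued selection favors cells that keep the cassette active.

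The simplest fix is to put the exact old cassette, in its original orientation, into the new donor and recheck the no-insert control. Keep its transcript short and terminated, since even human PGK can advance timing when it drives a long gene. Swapping only the promoter would prove the cause, if you need that. Before recloning, though, look for loxP or FRT sites, which knockout cassettes often have. Transient Cre or Flp could rescue the clones you've already made, provided the excised controls return to late replication.

If neither restores the baseline, go back to the old donor or target without a marker. For now, compare inserts only with controls from the same donor, bearing in mind that the earlier baseline may hide modest effects.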